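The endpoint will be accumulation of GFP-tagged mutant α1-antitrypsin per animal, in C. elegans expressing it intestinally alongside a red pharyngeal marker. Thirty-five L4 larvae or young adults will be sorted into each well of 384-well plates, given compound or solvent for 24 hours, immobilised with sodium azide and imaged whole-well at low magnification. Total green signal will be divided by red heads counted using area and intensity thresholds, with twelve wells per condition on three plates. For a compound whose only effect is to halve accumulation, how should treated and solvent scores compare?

Our score is green signal divided by heads, so let's imagine it misleads us while the solvent wells look fine. Working backwards, we would suspect the head count, because touching heads could merge or young larvae could be counted. An error shared by both groups cancels in their ratio. To erase a halving, we would need to miss half the heads in treated wells alone.

How likely is that? Thirty-five pharynges occupy very little of the well floor, so merging should be occasional. Any progeny present after 24 hours will be eggs or small larvae, whose pharynges should fall below adult area and intensity thresholds. Since the compound changes only accumulation, growth, clustering and reproduction remain matched, as do the remaining counting errors.

We might also suspect green background from the plate or gut, which would not halve. If it made up a tenth of the solvent signal, our ratio would be 0.55. It would need to rival the reporter to blunt the effect badly, which is unlikely with accumulated GFP in young animals.

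We should therefore expect treated wells to score about half as much per animal as solvent wells, perhaps slightly above half if some background remains.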